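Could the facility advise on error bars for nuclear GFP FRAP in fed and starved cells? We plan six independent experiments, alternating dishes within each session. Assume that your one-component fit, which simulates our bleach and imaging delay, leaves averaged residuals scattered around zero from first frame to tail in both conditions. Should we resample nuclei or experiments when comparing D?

Instrument drift would be the common worry, but alternating dishes spreads it over both groups. Your comparison also rests on a single fitted speed, which can mislead when it conceals a mixture. A few percent of slow GFP bleaches disproportionately and can lower the apparent D with the fast D unchanged. Labs differ on whether that pool exists, so it is judged from one's own residuals.

The residuals you describe are that check. With the timing modelled and no mismatch in either condition, a second pool has nothing to explain, although a tiny one isn't disproved.

Keep the one-component fit. Average D within each condition for each experiment, and resample the six paired differences for your confidence interval, since nuclei from one session aren't independent.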